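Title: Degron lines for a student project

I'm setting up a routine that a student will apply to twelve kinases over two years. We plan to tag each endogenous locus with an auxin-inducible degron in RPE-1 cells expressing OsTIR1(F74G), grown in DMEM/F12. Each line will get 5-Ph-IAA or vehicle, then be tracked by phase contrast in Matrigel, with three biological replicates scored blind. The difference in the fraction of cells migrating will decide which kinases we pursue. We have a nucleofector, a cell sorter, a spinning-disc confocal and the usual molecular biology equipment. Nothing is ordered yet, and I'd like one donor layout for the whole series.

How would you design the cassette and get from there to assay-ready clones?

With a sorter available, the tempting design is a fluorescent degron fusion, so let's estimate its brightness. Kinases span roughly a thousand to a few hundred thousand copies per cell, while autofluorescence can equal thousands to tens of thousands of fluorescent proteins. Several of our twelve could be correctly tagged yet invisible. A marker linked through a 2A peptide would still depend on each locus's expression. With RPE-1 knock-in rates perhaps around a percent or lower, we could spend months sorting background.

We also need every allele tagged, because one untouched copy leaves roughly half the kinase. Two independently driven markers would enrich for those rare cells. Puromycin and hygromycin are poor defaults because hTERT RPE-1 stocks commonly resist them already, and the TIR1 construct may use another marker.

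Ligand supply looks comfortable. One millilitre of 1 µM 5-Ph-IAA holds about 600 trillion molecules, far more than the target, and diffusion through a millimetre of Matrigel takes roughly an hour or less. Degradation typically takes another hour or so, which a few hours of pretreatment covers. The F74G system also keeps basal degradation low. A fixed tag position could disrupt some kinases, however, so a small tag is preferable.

How much would that disruption matter to our readout? We compare each tagged line with itself, so any damage from the tag sits in the control. Suppose, for illustration, that 60 percent of parental cells migrate and 30 percent do so without the kinase. If the fusion alone brings the line near 30, ligand does almost nothing, and we drop an important kinase despite flawless depletion. That is worse than a failed sort, because it looks like an answer. A fluorescent protein would make the tag roughly four times larger. It would often be tolerated, but we cannot say for which kinases, and we have no need to see them live.

I would therefore use a C-terminal linker, mini-AID and HA, with no fluorescent protein. We would nucleofect with Cas9, select using separately driven neomycin and blasticidin markers if both are free, and sort single cells. Clones must lack an untagged allele and lose the HA band with ligand. We should also compare each with the untagged parent in Matrigel, with and without ligand. If migration is already low in vehicle, we relocate the tag rather than call the kinase dispensable.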